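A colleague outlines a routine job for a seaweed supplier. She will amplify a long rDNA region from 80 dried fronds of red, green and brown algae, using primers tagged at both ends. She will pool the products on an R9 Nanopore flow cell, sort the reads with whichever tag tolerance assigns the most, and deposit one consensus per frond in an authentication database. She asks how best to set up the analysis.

The step to change is choosing the tolerance by yield. Loose matching of noisy reads can mix specimens, and neither distinct tags nor consensus calling guarantees protection. For Peperomia plants in a diverse pool, four edits gives about triple the reads of two, but about ten times the consensus error. Seaweeds and a different tag set need their own check.

Require both tags, and start at two edits each if they are 15 bases long and at least ten apart. Reserve some unused tag combinations, and include a few fronds with independently known sequences. Process the first run at two, three and four edits. At each setting, record the fraction of reads in unused combinations or the wrong taxon, and score consensuses built from equal read numbers against the known sequences. Stay below the point where either jumps.

Aim for at least 100 filtered reads per frond, and deposit nothing based on fewer than 30. Subsample well-covered controls repeatedly to find where accuracy flattens, and make up any shortfall with further sequencing.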